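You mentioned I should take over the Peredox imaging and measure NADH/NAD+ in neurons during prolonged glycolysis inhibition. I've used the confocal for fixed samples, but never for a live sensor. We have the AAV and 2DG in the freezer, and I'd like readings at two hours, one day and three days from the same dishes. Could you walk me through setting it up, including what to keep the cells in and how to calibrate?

Plate neurons on gridded glass-bottom dishes, transduce around day 5 (try 10,000 to 100,000 genomes per cell), and image from day 14. Keep them in phenol-red-free Neurobasal with B27 at 37°C and 5% CO2 throughout.

Choose the glucose level first, because 2DG competes with it and standard Neurobasal contains 25 mM. I'd use the glucose-free version supplemented to 10 mM, adapt the cells beforehand, and start with 20 mM 2DG. Scaling both down can kill more neurons despite the same ratio, even at glucose levels tolerated alone. The safe level may vary between cultures, so pilot four-day survival with propidium iodide and Hoechst in spare dishes, and try more glucose if cells die. Include untreated and mannitol controls at the same glucose. Keep pyruvate and feeding identical, since lactate and pyruvate strongly shift the signal.

Excite Peredox at 405 nm, collecting 500 to 550 nm, and mCherry sequentially at 561 nm. Use low power and fixed settings, take a baseline, and revisit the same fields. Calculate background-subtracted green/red ratios, excluding red puncta.

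Calibrate after the final reading, using sister dishes for earlier times. Perfuse warm, glucose-free saline with 10 mM lactate for the maximum, then 10 mM pyruvate for the minimum, waiting about ten minutes for each plateau. Add lactate:pyruvate ratios of 100, 30, 10 and 3, and fit the curve. At pH 7.0, free cytosolic NADH/NAD+ is about 0.00011 times that ratio.

Expect 2DG to lower the signal, possibly to the sensor's floor. If mCherry drifts over days, lifetime imaging avoids relying on it.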